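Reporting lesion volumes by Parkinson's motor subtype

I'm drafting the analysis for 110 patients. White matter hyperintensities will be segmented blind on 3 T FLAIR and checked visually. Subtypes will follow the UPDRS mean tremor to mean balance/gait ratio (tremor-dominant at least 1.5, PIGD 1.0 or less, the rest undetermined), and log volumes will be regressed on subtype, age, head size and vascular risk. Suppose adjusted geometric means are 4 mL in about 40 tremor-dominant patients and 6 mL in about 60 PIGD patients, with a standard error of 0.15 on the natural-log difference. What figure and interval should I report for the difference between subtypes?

Since the model works on log volumes, I know its subtype coefficient will turn back into a ratio. Before calculating it, I want to check what that ratio would represent.

FLAIR brightness reflects increased tissue water and altered myelin, whatever the cause. Ageing and small vessel disease produce the same signal in anyone, and PIGD patients tend to be older, so those are the obvious rival sources. Both age and vascular risk are in the model, along with head size. Residual confounding could shift the estimate somewhat, but explaining a 50% excess would take a substantial imbalance that the adjustment had missed, and nothing here suggests one.

I also wonder about segmentation artefacts, such as motion ghosts or bright choroid plexus. They would need to add roughly 2 mL selectively to one group and survive blinded visual checking, which seems unlikely. Finally, white matter lesions can themselves impair gait and push someone into the PIGD category. That limits a causal interpretation, but the measured association remains valid.

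If the subtypes did not differ, I would expect a log difference near zero, usually within about 0.3 either way. Here it is ln(6/4) = 0.405, or 2.7 standard errors. The 95% interval is 0.405 ± 1.96 × 0.15, which runs from 0.111 to 0.699. Exponentiating gives 1.12 to 2.01, and using the t distribution barely changes that.

I would report an adjusted geometric mean ratio of 1.50 for PIGD relative to tremor-dominant patients (95% CI 1.12 to 2.01, p about 0.008). Equivalently, lesion volume is 50% higher, with an interval of roughly 12% to 101%. Give the 6 mL and 4 mL means alongside it for scale, without attaching this interval to their 2 mL difference, and state that the roughly ten undetermined patients are outside this comparison.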